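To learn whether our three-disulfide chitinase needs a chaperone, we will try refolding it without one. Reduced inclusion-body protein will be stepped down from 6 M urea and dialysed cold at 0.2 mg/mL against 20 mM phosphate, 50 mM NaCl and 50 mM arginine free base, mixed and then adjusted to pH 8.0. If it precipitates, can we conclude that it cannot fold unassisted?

Crowding is the obvious worry, but 0.2 mg/mL is suitably dilute.

More important is that the final adjustment reverses something an ingredient does. When an additive helps partly by shifting its surroundings, undoing the shift can undo the help.

Here the free base lifts the buffer to pH 10–10.5, which probably increases charge repulsion and speeds disulfide exchange. The evidence is only qualitative, but one three-disulfide chitinase refolds in the alkaline mixture and aggregates when it is titrated back, and yours may do the same. You could therefore infer a need for a chaperone from a failure caused by correcting the pH. Before drawing that conclusion:

1. Set the phosphate and salt to pH 8.0, then add 8.71 g/L arginine free base. Record the cold pH and leave it.
2. Titrate separate portions to pH 9 and 8 with HCl.
3. Dialyse one small bag in each, using separate baths.
4. Compare total activity at one assay pH before committing more protein. Recovery in any bag would show that a chaperone is dispensable.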